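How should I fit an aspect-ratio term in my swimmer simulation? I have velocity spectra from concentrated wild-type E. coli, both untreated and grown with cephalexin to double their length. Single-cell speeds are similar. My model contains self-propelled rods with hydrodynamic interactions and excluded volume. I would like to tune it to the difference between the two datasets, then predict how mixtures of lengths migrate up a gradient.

Those spectra come from neighboring cells moving together, whether carried by flow or stuck to each other. Cephalexin can substantially raise Antigen 43 adhesion without spoiling individual swimming, so your fitted shape term could absorb stickiness. Request micrographs of both samples at maximum density and duration. If they reveal aggregation caused by this adhesin, fit new, volume-fraction-matched Δflu data for both lengths. Require parent-like flow and chemotaxis before treatment, and normal swimming without clumps afterward. Leave the term's sign free, because extra length can weaken collective motion or leave it unchanged.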